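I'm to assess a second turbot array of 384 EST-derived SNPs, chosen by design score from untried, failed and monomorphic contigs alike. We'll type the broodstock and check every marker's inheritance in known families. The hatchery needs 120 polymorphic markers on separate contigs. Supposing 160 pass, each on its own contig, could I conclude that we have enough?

Paralogues posing as SNPs are the obvious worry, but the inheritance checks should remove those.

What catches my eye is that some predictions share their evidence with others already contradicted, and such predictions tend to be wrong together. A monomorphic contig probably has misleading reads behind its other SNPs too. Retrying it yields about a marker per three assays, against one per two for failed or untried contigs. So this array may well deliver fewer markers than it could have.

To mislead me, though, that effect needs me to be forecasting, or inferring something about untested sites. I'm counting markers verified one by one, and any loss would already be reflected in the 160. I'll make the ordinary count and, if it comes out that way, report that we have enough.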